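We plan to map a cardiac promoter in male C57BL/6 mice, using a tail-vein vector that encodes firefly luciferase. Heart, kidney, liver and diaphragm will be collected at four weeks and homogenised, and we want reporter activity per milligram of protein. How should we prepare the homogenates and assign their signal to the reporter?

Whenever an introduced enzyme is measured in crude tissue, I ask whether the tissue can perform the same reaction. If so, its contribution has to be suppressed, and whatever escapes gets credited to the newcomer. That happens with placental alkaline phosphatase reporters. Mouse kidney can keep high phosphatase activity despite an hour at 65 °C and L-homoarginine, so a renal signal is probably background until vehicle controls and an independent readout say otherwise.

That problem requires a native counterpart, however, and mice have no luciferase. You have no competing enzyme to inactivate, so use the ordinary assay. Homogenise cold in luciferase lysis buffer, clear by centrifugation, and add luciferin reagent containing ATP and magnesium. Read within the linear range, subtract your usual blank and normalise to protein. Interpret kidney just as you do the other three organs.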